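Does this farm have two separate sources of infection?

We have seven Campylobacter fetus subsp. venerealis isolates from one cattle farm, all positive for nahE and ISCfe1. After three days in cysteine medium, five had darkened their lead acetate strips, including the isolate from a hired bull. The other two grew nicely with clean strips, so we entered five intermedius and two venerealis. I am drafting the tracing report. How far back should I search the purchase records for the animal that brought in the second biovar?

Best answer: Before searching, find out whether you have a second biovar. Around 20% of intermedius isolates produce too little H₂S to show by day three, even when they grow nicely. Your pattern could easily come from a farm with intermedius alone.

Change those two entries to pending. Continue the cultures to five days at 37 °C under microaerobic conditions, or start them again if they were discarded. Use a sealed container and an uninoculated control, as contamination can imitate a late reaction. A strip that blackens by then indicates intermedius.

The extra time catches most slow isolates, so send only those still negative for the published L-cysteine transporter PCR, or run it on both now if you are in a hurry. Intermedius gives 714 bp, while venerealis gives 310 bp. If a clean strip comes with the larger band, go with PCR and state both findings.

A confirmed venerealis isolate would justify looking for another introduction. If all seven are intermedius, that argument disappears, although a shared biovar does not prove a shared source. Report the infection itself straight away.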